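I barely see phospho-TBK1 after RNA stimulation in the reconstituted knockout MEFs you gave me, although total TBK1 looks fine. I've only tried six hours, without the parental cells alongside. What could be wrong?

Six hours may simply be too late. Phospho-TBK1 often peaks around one to four hours after RNA transfection, and without parental cells you can't yet tell whether the line is at fault.

Run parental and reconstituted cells together at 0, 1, 2, 4 and 6 hours, adding the knockout if you have it. Use about 1 µg/ml poly(I:C) with a transfection reagent, since naked RNA stimulates MEFs poorly. Include a one-hour treatment with 50 µg/ml DMXAA, which activates TBK1 through STING, and collect spare wells at six hours for Ifnb1 qPCR.

If even DMXAA gives nothing, or Ifnb1 rises without a band, suspect detection. Total TBK1 looks fine even when the phosphate has been lost, so lyse on ice with fresh phosphatase inhibitors, block in BSA, and incubate with fresh phospho-Ser172 antibody overnight at 4°C.

If DMXAA works but RNA fails in both lines, delivery is the likely problem, so replace the RNA and transfection reagent.

If only the parental cells respond to RNA, the rescue may have faded. Blot for the reconstituted protein, test for mycoplasma, and go back to an early vial under selection.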